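A protein coat surrounds each Halobacterium cell. A dye meant to enter dead cells and block detection of their DNA works incompletely, partly because of brine and probably because of this coat, so some dead cells count as living.

Likewise, the enzyme MboI cuts DNA poorly in thick sections of fixed tissue, where a smaller enzyme succeeds, possibly because it diffuses less easily through the crosslinked material. In both cases, a weak response may reflect a reagent's failure to arrive.

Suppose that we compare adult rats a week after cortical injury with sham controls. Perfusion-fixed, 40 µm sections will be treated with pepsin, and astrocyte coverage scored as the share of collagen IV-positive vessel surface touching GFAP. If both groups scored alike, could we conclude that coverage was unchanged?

This reagent also has a layer to cross, and sheltered targets can seem absent. The antibody corresponds to the dye or enzyme, and astrocyte wrapping possibly to the barrier, though that is untested. Newly wrapped vessels could leave the count, hiding a real increase.

Equal scores would therefore be inconclusive. In rats, even healthy ones, GFAP-rich segments often lack collagen IV staining, so coverage reads low. Pepsin does not cure this. Build the mask from an independent label, confirming that it continues through wrapped stretches and preserves GFAP, since in mice tomato lectin can miss vessels and fluorescent gelatin can reduce GFAP-positive area. Otherwise, restrict the conclusion explicitly to collagen-positive segments.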